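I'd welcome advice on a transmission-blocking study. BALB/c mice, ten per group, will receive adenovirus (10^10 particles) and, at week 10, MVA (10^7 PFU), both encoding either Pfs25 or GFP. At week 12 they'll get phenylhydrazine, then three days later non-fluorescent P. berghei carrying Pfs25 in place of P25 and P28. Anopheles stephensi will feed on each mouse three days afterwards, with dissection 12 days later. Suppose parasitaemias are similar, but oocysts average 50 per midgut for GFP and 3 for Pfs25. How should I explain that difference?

I first ask what separates these groups besides immunity to Pfs25. Viral vectors provoke inflammation, and cytokines can reduce gametocyte infectivity without much change in parasitaemia. But both groups receive the same vectors, doses and phenylhydrazine, and the feeds come nearly three weeks after MVA, when the acute innate response should have subsided. A non-specific effect would need to depend on the insert and be large enough to give a roughly seventeenfold difference, which I find implausible. The parasite also lacks GFP, so the control vaccine has no target in it.

Could Pfs25 antibodies instead be recognising native P. berghei proteins? The obvious candidates are the related P25 and P28, and both have been removed. Some other surface protein would have to cross-react strongly enough to block most transmission, and I see no reason to expect that. Any fitness cost of the replacement applies to both groups, and 50 oocysts per control midgut shows that the line transmits well.

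I also wonder whether similar parasitaemias could hide different numbers of infectious gametocytes. These will vary between mice, but P25 is displayed mainly after the parasite enters the mosquito, so vaccination should not selectively deplete them in the blood.

I would explain the result as Pfs25-specific transmission-reducing immunity, with a 94% reduction in mean oocyst intensity. Most likely, antibodies taken up in the blood meal bind Pfs25 on zygotes and ookinetes, hindering their development and passage through the midgut wall. I would report the proportion of mosquitoes infected separately, because a mean of three oocysts can still leave many able to transmit.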